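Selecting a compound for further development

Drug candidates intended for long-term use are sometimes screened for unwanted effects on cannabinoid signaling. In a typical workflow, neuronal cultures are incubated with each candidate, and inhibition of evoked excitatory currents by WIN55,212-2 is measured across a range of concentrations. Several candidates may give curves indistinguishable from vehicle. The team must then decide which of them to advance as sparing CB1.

A candidate should advance only after testing with endogenous and partial agonists. Powerful agonists such as WIN probably draw on spare receptors, so their curves can stay unchanged while natural signaling largely fails. Using 0.1 Hz stimulation, obtain curves for 2-AG (approximately 0.1–10 µM) and THC (0.01–1 µM) against matched vehicle cultures. A rightward 2-AG shift with a lowered THC ceiling indicates impairment, so favor candidates preserving both responses. Support for this discrepancy is limited and conflicting, and each laboratory should verify it by running the three agonists together.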